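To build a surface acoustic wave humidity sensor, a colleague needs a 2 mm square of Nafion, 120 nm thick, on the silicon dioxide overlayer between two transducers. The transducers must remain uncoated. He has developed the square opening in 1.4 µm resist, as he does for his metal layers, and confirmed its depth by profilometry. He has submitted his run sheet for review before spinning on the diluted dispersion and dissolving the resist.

He should redo the lithography with 15–20 µm resist, such as AZ 4620. His metal recipe assumes that the coating arrives at its final thickness. Here, dividing 120 nm by a solids volume fraction of about 0.003 gives 40 µm of liquid. A shallow opening is likely to stay flooded as a sheet forms, so stripping could tear the sensing patch. A deep well helps separate that patch during evaporation.

He should dilute one part 5% Nafion with five parts isopropanol, spin at 750–1000 rpm for 3–10 seconds, and cure for 20 minutes at 120 °C in a convection oven. A spare die will establish whether the baked resist strips, and with what solvent, soak and agitation.

On that die, he should measure thickness within the square, adjust dilution or speed accordingly, and look for rims, loss and bridging. Bridging calls first for less Nafion. These checks matter because the recipe reflects a single laboratory's practice, and nobody has established how thin the resist can safely be.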